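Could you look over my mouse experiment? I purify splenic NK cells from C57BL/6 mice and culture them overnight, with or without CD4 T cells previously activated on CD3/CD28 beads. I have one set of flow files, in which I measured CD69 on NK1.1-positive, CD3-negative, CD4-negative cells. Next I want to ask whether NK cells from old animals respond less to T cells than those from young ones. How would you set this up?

I would change how you recognise the NK cells. Human NK cells can acquire CD3 and weak CD4 staining among activated T cells, so a gate like yours drops real NK cells, probably those that made contact. The evidence rests on few human donors, so check it in mice. If losses vary with age, they could distort your comparison.

1. Verify purity, because stray T cells will be labelled too.
2. Before combining the cells, stain each NK preparation with 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash well, and lower the dose if viability suffers.
3. Use each labelled preparation for both solo and mixed wells. Add unlabelled NK-only and T-only controls.
4. Harvest with EDTA and pipetting, and leave FITC antibodies out of the panel.
5. Score CD69 among all live CFSE-positive singlets. Confirm NK1.1, and keep CD3-positive and CD4-dim cells.

For each mouse, record the fraction of labelled cells your old gate rejects and their CD69 frequency. That will show whether the loss matters at either age.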